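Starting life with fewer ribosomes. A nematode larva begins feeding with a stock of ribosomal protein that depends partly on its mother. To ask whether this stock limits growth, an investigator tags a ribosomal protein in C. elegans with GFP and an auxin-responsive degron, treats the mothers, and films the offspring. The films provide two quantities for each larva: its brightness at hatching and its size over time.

The first decision is the promoter that expresses TIR1, the receptor required for degradation. It is tempting to take any germline promoter and adjust the dose, but *gld-1p* can leave hatchling RPS-26 normal even at 1 mM auxin. The preferred choice is *sun-1p*, whose activity extends into the early embryo.

Mothers homozygous for tag and driver receive 250 µM IAA for 24 hours from L4 at 25°C. Their embryos are moved to individual auxin-free chambers with food. Background-corrected fluorescence per area at hatching should fall 10-15% below that of untreated controls of the same strain. A near miss calls for titration, whereas no response at high doses calls for another driver.

This small deficit slows growth only temporarily, as larvae largely recover during L1. Growth is therefore measured as the robust slope of log volume, after median filtering, about 2.5-6 hours after hatching.

These recommendations derive from a single protein, so each new target needs its own hatchling check. The design also cannot distinguish reduced maternal supply from embryonic degradation.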